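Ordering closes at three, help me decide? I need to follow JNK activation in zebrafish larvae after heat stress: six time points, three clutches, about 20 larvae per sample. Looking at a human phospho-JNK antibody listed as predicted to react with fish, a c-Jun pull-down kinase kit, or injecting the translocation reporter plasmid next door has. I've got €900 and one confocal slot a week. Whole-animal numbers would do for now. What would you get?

Get the phospho-JNK antibody and run westerns. The activation loop is highly conserved in zebrafish, and 18 samples fit on three gels, one per clutch. Choose a Thr183/Tyr185 antibody, ideally with a published zebrafish blot. Expect roughly €350 to €450, leaving enough for total JNK and probably phosphatase inhibitors.

Try an unheated sample plus 0, 15, 30, 60 and 120 minutes after heat stress. Snap freeze promptly, since handling activates JNK, and if the larvae are still yolky, deyolk quickly on ice first. Lyse each pool in 60 to 100 µl of RIPA with protease and phosphatase inhibitors, load 20 to 30 µg, block in 5% BSA and start at 1:1,000 overnight. Look for bands around 46 and 54 kDa, and normalise to total JNK or total protein.

Before the time course, pilot it on spare larvae, with a phosphatase-treated lysate (made without inhibitors or EDTA) and anisomycin-treated mammalian cells as controls.

The kinase kit is the fallback if the bands are ambiguous, but it needs more material and would take most of your budget. The reporter is better later, when you want to know which cells respond, as injected plasmid is mosaic and one weekly confocal slot would make this series slow.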